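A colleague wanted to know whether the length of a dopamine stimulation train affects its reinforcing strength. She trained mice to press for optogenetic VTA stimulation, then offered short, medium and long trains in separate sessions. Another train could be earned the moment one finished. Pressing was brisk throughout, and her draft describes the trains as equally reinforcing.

Repeat the comparison with the lever inactive for 1 s after each train finishes. Continuously available stimulation can keep a mouse at its physical limit, so matching rates do not establish matching rewards. At 25 Hz, a brief gap can leave 16 pulses effective, 8 intermediate and 4 near the floor.

Remove cues and give each train its own session, running waits of 0, 1, 3, 10 and 0 s for ten minutes apiece. Look for recovery at the end. Take square roots of press counts from the closing five minutes of each block, and test whether length interacts with wait within animals. Confirm that any advantage survives excluding presses during light.

The evidence for 1 s is thin and labs report different tolerances. Mice may falter at 3 s, whereas rats can persist at 20 s. Extend the gap if nothing drops, and trim it if everything does.

Random ratios of 5–10 also deserve a pilot. They can separate frequencies in rats, though that may not carry over to durations, and 15 presses can extinguish mouse responding.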